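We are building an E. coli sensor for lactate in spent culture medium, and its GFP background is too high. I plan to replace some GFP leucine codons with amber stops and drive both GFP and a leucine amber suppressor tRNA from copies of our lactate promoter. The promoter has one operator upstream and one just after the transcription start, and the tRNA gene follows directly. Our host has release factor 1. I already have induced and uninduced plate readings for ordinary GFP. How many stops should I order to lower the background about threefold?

Your second operator lies after the transcription start, so every suppressor transcript will begin with operator RNA. RNase P removes natural tRNA leaders, but you cannot count on it here, and this extension can abolish suppression. Every amber variant would then have a very low background and stay dark in lactate too. Fix the tRNA cassette before choosing a number.

1. Keep both operators where repression requires them.
2. Insert a self-cleaving hammerhead ribozyme after the transcribed operator. It tolerates extra RNA upstream.
3. Join the mature tRNA directly to it, so that cleavage falls immediately before the tRNA's first nucleotide. Leave no spacer or scar, and make the ribozyme's 5′ arm complementary to the tRNA's first several bases.
4. End with a processable 3′ trailer and a terminator.
5. Measure an amber reporter with and without the ribozyme, both with and without lactate. Include a constitutive suppressor to confirm that the reporter works, and a catalytically dead ribozyme to test whether rescue requires cleavage.

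Do run that check, because the evidence for this design covers only one promoter and one tRNA. A native tRNA leader is an untested alternative.

Once suppression is inducible, compare GFP carrying one, two and three ambers with your stop-free version, using fluorescence per optical density. With release factor 1 present, expect a severalfold drop in leak at the cost of about half the signal. Calculate two ratios for each variant.

- Leak reduction is the control's uninduced signal divided by the variant's uninduced signal.
- Retention is the variant's induced signal divided by the control's induced signal.

Choose the fewest stops that reach your threefold target. Going as high as ten would sacrifice most of your output. If uninduced wells match reporter-free cells, you will need a more sensitive assay to measure further gains.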